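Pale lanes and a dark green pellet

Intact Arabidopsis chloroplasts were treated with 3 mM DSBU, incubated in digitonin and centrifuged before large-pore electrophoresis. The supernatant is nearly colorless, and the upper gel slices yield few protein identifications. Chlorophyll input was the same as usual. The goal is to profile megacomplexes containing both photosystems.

The usual response is to add more digitonin or try dodecyl maltoside, but cross-linked chloroplasts resist even 5% digitonin, and dodecyl maltoside releases mostly material under 2 MDa. Switch to SDS and rely on the links for stability.

Cross-link a fresh suspension (0.3 µg chlorophyll per µL) with 1 mM DSBU and 10% DMSO for two hours at room temperature. Bring it to 1% SDS with an equal volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. Allow 20 minutes at room temperature, then pellet debris for two minutes at 20,000 × g.

Apply 20 µg chlorophyll equivalents without Coomassie, and substitute 0.1% SDS for the cathode dye. Raise the voltage to 100 V across 45 minutes and to 460 V across another 18 hours.

Lanes may still look pale, so assess the fix by summed iBAQ and cross-link counts per slice. Confirm that the high-mass signal depends on DSBU with an unlinked SDS control.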